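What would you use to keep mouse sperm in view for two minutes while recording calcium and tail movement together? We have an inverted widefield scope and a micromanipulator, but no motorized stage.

I'd tether the sperm by the head to a laminin-coated coverslip, leaving the tail free. They then stay in view for minutes without any stage movement.

- Coat a glass-bottomed dish with laminin at about 20 to 100 µg/mL, then rinse. Dilute poly-L-lysine also works, but catches more tails.
- Load swim-out sperm with 2 to 5 µM Fluo-4 AM or Cal-520 AM and 0.02% Pluronic F-127 for about 30 minutes. Wash gently and allow 15 minutes for de-esterification.
- Let them attach for five minutes in HEPES-buffered medium without BSA, which hinders sticking, then rinse in your recording medium at 37 °C. Choose cells with a fixed head and a freely beating tail.
- Use a 20x or 40x objective with a field at least 200 µm wide, since the cells are about 120 µm long.
- Light the tail with dim red transmitted light and separate it from the green fluorescence using an image splitter or second camera. Aim for 100 to 200 fps for the tail and 5 to 10 fps for calcium, averaging frames if they share a camera.

With one camera and no splitter, record fluorescence alone at 50 to 100 fps with binning and LED pulses of 1 to 2 ms. That usually shows the midpiece beat, although the distal tail will be faint.

The micromanipulator is your fallback if attachment is poor or the glass interferes with the beat. Hold the head with gentle suction on a fire-polished pipette and lift it clear. This is slower, and more of the tail will leave focus. If you need freely swimming cells, use shallow microwells at 10x, accepting a weaker signal.

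Run a full two-minute recording without a stimulus first, and reduce the blue light if the beat slows or calcium creeps up. Add a buffer-only control too, because flow and head movement can mimic a response, and finish with 5 to 10 µM ionomycin to confirm that the dye responds.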